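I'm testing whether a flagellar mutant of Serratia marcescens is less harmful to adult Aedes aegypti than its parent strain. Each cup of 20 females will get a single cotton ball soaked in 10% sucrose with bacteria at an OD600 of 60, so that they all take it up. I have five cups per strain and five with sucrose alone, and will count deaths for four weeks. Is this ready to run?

Making the suspension the only drink is customary, but it adds water restriction to infection, and your sucrose controls escape that stress. It can shrink the gap between strains by a week or so, making a mild mutant look harmful, though that size is uncertain.

Give all three treatments a separate feeder of sterile water throughout, and keep matched cups without it for comparison. Plate guts from spare cups to confirm infection under both conditions. Report each treatment's median survival both ways, and test the strain-by-water interaction. If you can run only one version, include water.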